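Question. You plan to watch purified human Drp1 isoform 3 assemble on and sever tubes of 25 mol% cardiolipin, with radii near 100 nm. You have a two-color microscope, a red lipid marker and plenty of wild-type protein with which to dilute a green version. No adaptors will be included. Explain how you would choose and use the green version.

Model answer. The experiment blends an altered protein, which supplies the signal, with a native one, which can supply all the function. The success of such a blend says little about the altered component, because an inactive passenger is easily carried.

Here wild-type Drp1 could sever the tubes while the green protein contributed nothing. Cutting would seem to validate movies that underreport the working scaffolds.

Each candidate must therefore be tested unmixed, especially as laboratories report conflicting results. Label size is no guide. Alexa 488 maleimide can all but abolish lipid-stimulated GTPase activity. BODIPY-FL iodoacetamide can preserve it, but may promote aggregation and has not been shown to support severing. GFP impairs Drp1 at either end, with no agreement on which is better.

I would make both mEGFP fusions and check their solubility. Beside wild type, I would assay each at 1 µM with 1 mM GTP at 37 °C, with and without 100 µM lipid as 25% cardiolipin liposomes. I would compare absolute rates and reject stimulation ratios near one. Survivors must remain on tubes after ten minutes' incubation and a wash. If the C-terminal fusion passed, I would image 0.5 µM with 0.5 µM wild type.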